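After two hours in gentamicin, one E. coli cell shows stronger nucleic acid bands in its spectrum. Its neighbour shows weaker ones, and a third looks untreated. Average them, and you might decide that the drug does very little to any cell. You've lost the distinction between how many respond and how strongly.

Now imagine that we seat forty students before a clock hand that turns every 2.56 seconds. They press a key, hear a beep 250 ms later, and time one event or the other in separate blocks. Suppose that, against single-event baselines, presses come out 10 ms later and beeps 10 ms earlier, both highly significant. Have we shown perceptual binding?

Once again, we've collapsed a population into one number, and a small number can mean either a little everywhere or a lot occasionally. Our cells are trials. Let twenty-four out of twenty-five be completely unchanged, and on the last, let the student report the wrong event. That answer is off by about 250 ms. Divide by twenty-five, and there's your ten. Nothing cancels here as it did in the bacteria; dilution is enough. And because the mistakes always point inward, they can be highly significant.

So those means cannot tell us whether perception changed. Go back to each student's untrimmed trials, fix the sensory distributions from the baselines, and try three accounts. The null says that nothing changes. The false-report mixture says that some fraction of answers belongs to the other event. Causal inference says that estimates draw together when the events seem connected. Compare them by AIC, call gaps under about 2.5 ties, and report how many students each account fits best.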